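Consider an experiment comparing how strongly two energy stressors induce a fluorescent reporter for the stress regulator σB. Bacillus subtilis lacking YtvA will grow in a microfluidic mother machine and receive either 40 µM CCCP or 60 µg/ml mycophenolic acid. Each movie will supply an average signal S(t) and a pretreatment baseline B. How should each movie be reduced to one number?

Most people would read both at one hour. But S(t) − B = A × f(t), where A is the full response and f is the fraction showing at time t. The ratio of two readings equals the ratio of full responses only when their fractions match.

Here they differ. CCCP reaches f = 0.5 within half an hour and later declines, while mycophenolic acid takes about three hours and stays high.

Therefore, trace both curves in a pilot lasting at least 10 hours from drug arrival. Read each where f is near 1: CCCP at its early peak, and mycophenolic acid on its measured plateau.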